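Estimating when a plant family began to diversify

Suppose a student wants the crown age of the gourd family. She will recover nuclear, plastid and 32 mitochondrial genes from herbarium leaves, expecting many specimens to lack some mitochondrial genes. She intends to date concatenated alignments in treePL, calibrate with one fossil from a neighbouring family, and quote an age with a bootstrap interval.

Herbarium DNA yields genes unevenly, so every matrix reflects a decision about which specimens are complete enough. A bootstrap interval takes that decision as given. In one plant family dated this way, and possibly others, raising the mitochondrial requirement from half the genes to four fifths lowers the crown age by about 30%. Analytical choices there shift ages by 15–20 million years while scarcely touching the backbone.

The student should therefore date each genome separately, and build mitochondrial matrices requiring 5, 15 and 25 genes per specimen. The fullest matrix is not known to be the most accurate.

Next she should align a few genes with and without regard to codons, retaining the taxa that define the crown and calibration, and date both on one topology with matching settings. Agreement lets her keep either. Disagreement beyond her interval calls for inspecting the alignments and trying both at full scale. Finally, she should vary smoothing and fossil bounds on one tree.

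Her thesis should give every filter's age and interval, plus the range from any other influential choice.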